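# Checking baseline apoptosis in Drosophila eye discs

When you stain third-instar eye discs for cleaved Caspase-3, it is tempting to read nearly blank controls as showing little apoptosis. However, this antibody can label induced death clearly while missing baseline death. An induced-death positive control shows that staining worked, but does not establish baseline sensitivity.

In one lab's hands, anti-cleaved Dcp-1 labels a band of cells just anterior to the morphogenetic furrow in control discs, where Caspase-3 staining looks nearly blank. That comparison is visual and unquantified. Results differ between labs, for unknown reasons. Some also see natural death near the furrow. Others see almost no Dcp-1 signal in normal discs despite detecting induced death, though without quantifying this region or comparing Caspase-3.

One guess for the marker difference is that Caspase-3 activation is briefer than Dcp-1 activation. Alternatively, the Caspase-3 antibody may simply be less sensitive at its working dilution. Whether the difference extends to other tissues, stages or antibody lots isn't established.

Baseline death matters. Knocking down the proapoptotic genes reaper, hid and grim in eye progenitors nearly removes the baseline Dcp-1 signal. It also makes adult eyes larger, more variable and more asymmetric.

Check Dcp-1 in your own controls before calling baseline apoptosis low, because it can reveal a band that Caspase-3 misses.

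1. Stain sibling control discs with each antibody, alongside an induced-death control. Start with Cell Signaling anti-cleaved Dcp-1 (Asp216) at 1:200 and anti-cleaved Caspase-3 (D175) at 1:500. Both are rabbit antibodies, so use separate discs.

2. To quantify, start with maximum projections of confocal stacks. Outline the region anterior to the furrow and measure its Dcp-1-positive fraction, keeping the threshold and microscope settings constant. Check that the threshold captures the visible signal and that the fraction rises when death is induced there.

3. To test the specificity of any baseline signal, start by driving reaper/hid/grim RNAi in progenitors with optix-GAL4. Signal that depends on these genes should fall almost to zero compared with driver-only controls.

If you only need to show strong induced death, Caspase-3 remains suitable. If you need baseline death and only Dcp-1 shows a band, use Dcp-1 and confirm it with the knockdown. If both markers are blank in normal discs, that proves neither failed staining nor absence of death. Provided your positive control worked, report that little apoptosis was detected with these markers, or try TUNEL if your conclusion depends on baseline death being low.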